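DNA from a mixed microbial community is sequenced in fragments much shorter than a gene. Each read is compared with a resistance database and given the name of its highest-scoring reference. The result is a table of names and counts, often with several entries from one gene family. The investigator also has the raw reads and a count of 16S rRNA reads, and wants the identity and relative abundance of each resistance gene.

A gene of length L sequenced at a given depth yields reads in proportion to L. Each read matches every reference sharing that stretch equally well. If the database also lists fragments of the gene under other names, tie-breaking divides its reads among those names. CARD v3.1.4 does this: OXA-33 (768 bp) and OXA-140 (705 bp) lie identically within OXA-4 (831 bp).

It follows that neither the largest count nor the family's commonest member, OXA-1, identifies the source. We must work backward, aligning the reported references against their family and merging each into the full-length allele containing it. Where several contain it, each remains a candidate.

Only distinguishing positions can decide among alleles. We therefore assemble each sample, compare the complete gene with full-length references, and map reads back to look for even coverage and minority variants. Variants with independently supported differences stay separate.

Finally, each read had one source, so it counts once against the whole gene:

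Copies per 16S gene = (gene reads / full gene length) / (16S reads / 16S length).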